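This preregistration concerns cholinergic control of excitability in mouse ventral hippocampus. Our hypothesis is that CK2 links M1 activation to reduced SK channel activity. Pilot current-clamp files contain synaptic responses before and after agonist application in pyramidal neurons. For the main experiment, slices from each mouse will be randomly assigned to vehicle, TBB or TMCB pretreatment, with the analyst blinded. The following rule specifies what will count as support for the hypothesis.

Support requires that the inhibitors preserve apamin-sensitive current during agonist exposure. Each neuron's voltage-clamp tail in 100 nM apamin, applied last, will be subtracted from its agonist and baseline tails. The corrected agonist-to-baseline ratio must lie nearer 1 than in vehicle, judged by confidence intervals on the difference.

Loss of EPSP prolongation will not qualify. CK2 inhibitors can slow decay independently of SK, masking continued channel inhibition, and scaling to pretreated baselines makes that invisible. Published findings are inconsistent, so we will test each inhibitor's effect on raw decay, with and without apamin.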